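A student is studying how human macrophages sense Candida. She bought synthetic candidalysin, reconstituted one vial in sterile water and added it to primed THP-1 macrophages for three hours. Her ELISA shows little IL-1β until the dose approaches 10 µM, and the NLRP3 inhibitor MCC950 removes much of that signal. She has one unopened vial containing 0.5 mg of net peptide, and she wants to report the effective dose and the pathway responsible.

**Question 1. Can she report that candidalysin needs 10 µM and acts through NLRP3?**

Not yet. This hydrophobic peptide can remain largely a suspension of microparticles in water, making it look roughly tenfold weaker. Engulfed particles can also activate NLRP3 themselves, so both conclusions may reflect her preparation. Mixing, heating, diluting or adding a little DMSO afterwards will not reliably clear them.

**Question 2. How should she use the unopened vial?**

She should dissolve the powder directly in neat DMSO at 1 mM. The volume in µL is 1,000,000 × net mg ÷ molecular weight, which here is 151 µL. She then makes a DMSO series at 100 times the final doses, dilutes each 1:50 in serum-free medium and adds 50 µL to wells containing 50 µL. Controls need the same 1% DMSO, and the cells must tolerate it.

She should pilot 0.1–10 µM on primed cells for three hours, measuring IL-1β and LDH, and choose a dose on the rising part of the curve, probably around 1 µM or below. Higher doses can yield less IL-1β, probably through cytotoxicity.

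**Question 3. What must she check before naming a pathway?**

She should inspect working dilutions at 200× beside vehicle and a soluble peptide. Microparticles should be absent, although nanoparticles may remain. Next she spins 100 µL of each stock at 100 × g for five minutes, removes the upper 80 µL and restores the remainder to 100 µL with the same solvent. Assaying equal volumes against unspun stock reveals whether activity sediments with particles.

She then pretreats cells with 2 µM MCC950 for one hour, using nigericin as a positive control, and confirms 17-kDa IL-1β by immunoblot. Inhibition confined to the particulate preparation suggests an artefact, without excluding NLRP3 activation during real infection. Evidence is narrow and laboratories' results are mixed, so she needs to make this comparison herself.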